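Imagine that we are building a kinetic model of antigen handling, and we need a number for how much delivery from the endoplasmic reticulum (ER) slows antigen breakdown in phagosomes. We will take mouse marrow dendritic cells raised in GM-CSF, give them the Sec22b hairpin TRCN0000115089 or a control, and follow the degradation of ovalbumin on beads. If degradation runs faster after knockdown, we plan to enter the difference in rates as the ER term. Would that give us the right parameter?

That subtraction assumes that we changed only one route. But in these cells, this hairpin also wipes out most peripheral staining for two storage endosome markers, the aminopeptidase IRAP and syntaxin 6. You would never notice from TAP or LAMP, which stain as usual.

Now consider an IRAP-knockout dendritic cell. Calnexin and TAP reach its phagosomes normally, yet those phagosomes mature early and digest antigen faster, and cross-presentation suffers. So the very change we hoped to measure can occur with ER delivery intact.

Before fitting anything, then, we co-stain Sec22b with each marker in hairpin and non-targeting cells. We hold the confocal settings constant, below saturation, and graph each marker against Sec22b with one point per cell. Expect the cells with the least Sec22b to be dimmest.

Can we use that graph to correct the rate? No, because how much IRAP loss contributes after knockdown, if anything, is not established. We label our number as the effect of the knockdown, and we take the ER term from separate evidence.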